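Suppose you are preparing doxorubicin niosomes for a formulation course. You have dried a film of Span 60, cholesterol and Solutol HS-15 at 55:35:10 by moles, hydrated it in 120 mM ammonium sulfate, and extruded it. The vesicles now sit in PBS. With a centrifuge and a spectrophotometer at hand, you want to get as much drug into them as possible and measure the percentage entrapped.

Load these vesicles at room temperature in alkaline Tris. The familiar 60 °C incubation suits rigid phospholipid liposomes, but this membrane admits doxorubicin unheated. Heating lowers entrapment, apparently by draining the gradient that holds drug inside.

Just before loading, replace the PBS with 0.1 M Tris, pH 9.0. This roughly doubles entrapment, probably because more drug is uncharged and can cross. Combine nine volumes of vesicles with one of 1 mg/mL doxorubicin in saline, and keep the mixture dark.

At 15, 30 and 60 minutes, withdraw a sample, save part, and pellet the remainder at 4 °C. Dilute the saved suspension and the supernatant equally in 1:1 isopropanol and Tris, then read at 482 nm against matched standards. Percent entrapment is 100 × (1 − supernatant concentration/total concentration).

Expect about half to two-thirds. Include vesicles with Tris on both sides, since some uptake needs no gradient, and a vesicle-free tube to reveal precipitation. The temperature evidence is limited, so check it by heating a spare aliquot.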